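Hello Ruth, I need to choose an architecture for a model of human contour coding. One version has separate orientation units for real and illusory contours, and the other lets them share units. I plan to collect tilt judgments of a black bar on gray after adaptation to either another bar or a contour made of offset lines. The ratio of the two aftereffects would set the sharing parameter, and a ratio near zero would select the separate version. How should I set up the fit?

Change the data collection before fitting anything. Your illusory adaptor sits among lines and your test doesn't, and that mismatch itself weakens the aftereffect. Your bar-to-bar condition, on gray throughout, suffers no such loss. The ratio would therefore understate transfer and could select separate units for the wrong reason.

Add tests with the bar drawn over continuous lines. Give them the inducers' orientation, width, spacing and luminance, and put them midway between the adaptor's line positions. Keep the gray tests, at equal mean luminance, and counterbalance the blocks. Measure unadapted subjective vertical on each background and subtract it from the corresponding adapted value.

Compare the backgrounds within observers and report both. Expect more transfer among lines, but still much less than from bar to bar, so don't require a ratio near one as evidence of sharing.

Fit both architectures to all conditions, with a separate term for background mismatch so that the sharing parameter doesn't absorb it. If transfer among lines is reliable, reject any version that predicts none.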